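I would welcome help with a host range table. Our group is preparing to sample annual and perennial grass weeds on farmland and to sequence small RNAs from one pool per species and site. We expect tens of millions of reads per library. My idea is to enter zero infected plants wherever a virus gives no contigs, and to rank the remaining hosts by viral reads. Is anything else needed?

Yes, both the zeros and the ranking need another assay. At that depth you can still lose over half of the detections RT-PCR would make, including pools where most plants are positive. Those misses likely come from infected plants with very low viral small RNA yields. Read abundance does not follow the proportion infected either, so your richest library tells you nothing about the detection limit in the rest.

Prepare an extract from each plant before combining any, and store leftover tissue. Let the sequencing supply a single list of viruses for the whole survey. Then put every pool through RT-PCR for the whole list, paying particular attention to the cells you meant to fill with zeros. Use a positive control and an extraction blank, sequence amplicons to exclude host products, and repeat unexpected positives from fresh extracts.

Label pools that fail both assays as undetected by either. Split the RT-PCR-positive pools into their individual plants, test each, and rank hosts by the positive fraction of sampled plants, showing binomial intervals.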